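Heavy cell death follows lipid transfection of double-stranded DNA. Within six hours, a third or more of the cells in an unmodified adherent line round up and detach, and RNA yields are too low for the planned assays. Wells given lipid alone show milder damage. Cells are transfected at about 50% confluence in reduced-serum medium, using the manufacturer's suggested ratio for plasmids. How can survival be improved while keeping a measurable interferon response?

Cut the DNA and lipid together first. Plasmid protocols are tuned for expression and often deliver far more than cGAS needs, so you probably have DNA-triggered death on top of lipid toxicity.

- Titrate DNA at 0.03, 0.1, 0.3 and 1 µg/mL. For a reagent like Lipofectamine 2000, compare 1 and 2 µL per µg, with matched lipid-only wells.
- Transfect at 80 to 90% confluence, which lowers the dose per cell and improves RNA yield.
- Form complexes in serum-free medium, but add them dropwise to cells in complete medium. Replace it after three to four hours if damage persists.
- Harvest at four to six hours for IFNB1 RNA, lysing directly in the well.

Run one 24-well plate, measure viability alongside IFNB1 and IFIT1, and choose the lowest dose giving clear induction with at least 80% survival.

If DNA still kills at doses where lipid alone is harmless, check the death pathway. Ballooning cells with early LDH release suggest AIM2-driven pyroptosis, particularly in myeloid cells or keratinocytes, and the caspase-1 inhibitor VX-765 may help. Shrinkage and cleaved PARP suggest apoptosis. Keep caspase inhibitors diagnostic, since they can increase interferon output.

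Failing that, try a gentler reagent or a short 45 bp interferon stimulatory DNA. If you only need STING activation, cGAMP or diABZI added to the medium avoids lipid entirely.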